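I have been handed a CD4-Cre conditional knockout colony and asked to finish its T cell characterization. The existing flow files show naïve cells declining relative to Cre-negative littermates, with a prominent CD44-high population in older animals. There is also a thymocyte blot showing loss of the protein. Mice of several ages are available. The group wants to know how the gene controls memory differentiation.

The usual approach is to trust the thymus blot and treat all peripheral T cells as mutant, but deletion in thymocytes cannot tell me which cells prevailed afterward. If mutants dwindle and divide poorly, undeleted cells starting below 1% can expand, become CD44-high and fill a subset. I need to rule that out first.

1. I will obtain absolute CD4 and CD8 subset counts at about 2, 6 and 12 months. Normal CD44-high frequencies will not exclude escape, even in young animals.

2. The decisive step is to sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both lineages, in young and old mice, and run genomic PCR for floxed and deleted alleles. Virtual memory markers cannot replace this, since escapees may carry them too.

3. Where both bands appear, I will use qPCR. ΔCt is the floxed exon's Ct minus that of an unaffected locus, and ΔΔCt is the sample's ΔCt minus that of Cre-negative floxed cells. The retained allele fraction is r = 2^(−ΔΔCt). With two floxed alleles, the fraction of cells holding an intact copy lies between r and min(2r, 1). For a hemizygous gene it is r. I will subtract those cells from my mutant counts.

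4. I will study the defect in young mice, using subsets with confirmed deletion. A 14-day BrdU pulse and 60-day chase will help separate production from persistence. I will also transfer dye-labeled naïve cells into Rag-deficient hosts, checking homing on day 2 and division on days 4 to 7. Mutants that cannot divide there probably did not build the population.

If the population retains the gene, I will report mutant loss with compensatory outgrowth, which alone does not separate poor survival from poor proliferation. If it is fully deleted, altered differentiation and homeostatic expansion stay open. Testing true memory will require inducible deletion after a primary response.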